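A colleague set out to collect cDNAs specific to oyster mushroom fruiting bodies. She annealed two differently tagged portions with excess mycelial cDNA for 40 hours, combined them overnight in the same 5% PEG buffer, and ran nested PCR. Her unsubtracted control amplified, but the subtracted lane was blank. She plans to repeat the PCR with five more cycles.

More cycles are an unreliable rescue. Her long first incubation probably brought annealing almost to a halt, so hardly any molecules acquired both adapters after combining. She should repeat the hybridizations, keeping the 40 hours but lifting PEG to 15% when the portions meet. One volume of 55% stock to four of sample achieves this, effectively concentrating the leftover strands. She should then allow 24 hours at 68 °C without remelting. A parallel reaction left at 5% will test this diagnosis. Without extra PEG, she should shorten the first incubation to around 8 hours.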